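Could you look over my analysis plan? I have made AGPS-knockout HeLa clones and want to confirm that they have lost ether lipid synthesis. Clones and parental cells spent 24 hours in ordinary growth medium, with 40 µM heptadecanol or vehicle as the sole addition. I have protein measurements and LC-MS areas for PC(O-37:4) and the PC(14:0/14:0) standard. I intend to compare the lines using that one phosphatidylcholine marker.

Your marker will do the job. Relying on ether phosphatidylcholine (PC) becomes misleading when cells receive extra palmitate, which lowers its labeling in wild type and can rescue ether phosphatidylethanolamine in beta-oxidation mutants without any change in PC. Your cultures received only the label or vehicle. Without added fatty acid, either class detects a synthesis defect, so proceed as planned.

1. Make sure PC(O-37:4) is abundant in the parental cells and grows with labeling time.
2. Take its area relative to PC(14:0/14:0), multiply by the amount of standard, and express the result per mg protein in arbitrary units.
3. For every line, subtract the vehicle value from the heptadecanol value.
4. Compare each clone with the parent. A true AGPS knockout should give almost no net incorporation.

You may still see odd-chain diacyl lipids in the clones. They form without peroxisomes, so leave them out. If the parent labels well and a clone stays near background, you can report that clone as deficient in ether lipid synthesis.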